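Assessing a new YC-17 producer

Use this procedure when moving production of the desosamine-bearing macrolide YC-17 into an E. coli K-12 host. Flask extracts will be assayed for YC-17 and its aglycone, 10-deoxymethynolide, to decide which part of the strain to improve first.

1. Grow sugar-plasmid and empty-vector strains under matching selection. In flask-grown K207-3 making narbomycin, desosamine genes can cut output about 30-fold despite complete glycosylation.
2. Compare total moles of glycoside plus aglycone, because conversion conceals such losses. Use separate standards, and check recovery and density.
3. If the sugar strain falls far short, delete rmlC, wecD, wecE, vioA and vioB where present. Removing these precursor-sharing pathways raises narbomycin titre over tenfold, although the benefit for YC-17 is unproven.
4. Retain the deletions if YC-17 titre exceeds the parent's.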